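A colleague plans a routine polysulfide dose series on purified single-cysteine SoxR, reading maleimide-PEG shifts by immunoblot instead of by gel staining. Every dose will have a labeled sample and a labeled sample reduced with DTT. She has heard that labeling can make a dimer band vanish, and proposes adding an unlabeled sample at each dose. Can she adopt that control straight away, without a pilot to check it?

Yes, she can. Single-cysteine SoxR exposed to polysulfide migrates in part or in full as a dimer, while the same material after maleimide-PEG migrates as a PEGylated monomer that DTT reverses. An unlabeled lane shows the band that the others miss. Blotting changes how the bands are detected after separation, so the reason for that lane still holds, and it costs only a little protein and gel space.

She should withdraw the extra sample from each reaction just before labeling, leave it unboiled, and run it next to its two partners on a non-reducing gel. The membrane should be kept whole so that the dimer region is probed.

What she gains is a way to see disagreement, since the dimer might have been present in solution or might have formed during gel preparation. She should add the lane now at every dose. Wherever labeling removes a dimer, she should report the adduct as support for sulfur incorporation and name both a persulfide and a labile sulfur bridge as candidates.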